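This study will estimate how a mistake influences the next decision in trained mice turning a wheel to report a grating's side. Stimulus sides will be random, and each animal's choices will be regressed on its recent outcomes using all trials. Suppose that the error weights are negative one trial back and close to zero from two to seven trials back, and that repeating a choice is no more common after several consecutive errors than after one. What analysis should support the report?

Combining trials can mislead when mice appear to repeat errors, probably because of disengaged spells spent choosing one side. The signs are positive error weights that remain flat across lags and repetition that climbs over consecutive errors. Either would call for separating trials by engagement. Here the weight is negative, disappears after one trial, and comes with no climb in repetition, so the misleading pattern is absent.

We will therefore use the ordinary regression for each animal:

logit P(right) = bias + contrast terms + Σ(a_k·win_k + b_k·err_k), for k from 1 to 7.

The term win_k is the choice k trials earlier, coded +1 for right and −1 for left, if it was rewarded, and is zero otherwise. The term err_k is the equivalent for errors. Lags will not cross session boundaries.

We will show all seven error weights with their uncertainty, together with repetition by length of error run. We will retain the pooled fit and report the negative first weight as a tendency to switch immediately after an error.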